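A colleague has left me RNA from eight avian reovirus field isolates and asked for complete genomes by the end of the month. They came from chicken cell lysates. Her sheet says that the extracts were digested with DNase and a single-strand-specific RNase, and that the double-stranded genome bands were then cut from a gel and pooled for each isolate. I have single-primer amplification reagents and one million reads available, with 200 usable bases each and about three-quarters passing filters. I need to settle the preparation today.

I should take this RNA straight into cDNA synthesis and amplification, with no added host depletion.

I would decide differently for total RNA from lysate cleaned only with Capto Core 700. Large host RNAs probably travel with the virions through that resin, and single-primer amplification copies them too. Field isolates then tend to give 1–5% viral reads, even when a culture-adapted control looks fine, and rRNA depletion becomes essential. But my colleague has digested the single-stranded RNA and isolated the genome bands. The rRNA is already gone, so probes and RNase H would just cost me material.

These are my steps.

1. I'll check the amount and integrity of each sample, since recovery from gels can be poor and I need all ten segments represented.
2. I'll denature the double-stranded RNA, make cDNA and amplify it as usual, carrying a blank alongside to catch contamination.
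3. I'll prepare indexed libraries and quantify them so that I can pool evenly.
4. I'll aim for 200× mean depth, which should leave about 30× on the weaker segments. Raw reads per isolate = 200 × 23,500 / (usable read length × passing fraction × viral fraction). I expect mostly viral reads, but even at 50% I need only 4,700,000 / (200 × 0.75 × 0.5), or about 63,000. With 125,000 available for each, all eight fit comfortably.
5. I'll trim the reads, map them to chicken and virus as a routine check, discard any host matches and assemble de novo.
6. I'll look for ten segments totaling about 23.5 kb and inspect the coverage of each, because a high mean can hide a missing segment.
7. If an assembly is oversized, with divergent, well-covered contigs for the same segments, I'll flag it as a possible mixture that may need plaque purification or deeper sequencing.

I can start the cDNA this afternoon.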